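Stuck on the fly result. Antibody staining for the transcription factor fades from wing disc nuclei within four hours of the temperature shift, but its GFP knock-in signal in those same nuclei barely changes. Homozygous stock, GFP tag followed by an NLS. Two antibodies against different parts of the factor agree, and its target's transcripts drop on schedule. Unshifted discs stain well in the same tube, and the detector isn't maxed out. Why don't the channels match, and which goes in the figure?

Most likely the factor really is disappearing, and you are seeing GFP that has outlived it. GFP is very stable, and with its own NLS it stays nuclear even when detached from the factor. Two independent antibodies and the fall in target transcripts all support real loss, so the antibody staining belongs in the main figure.

Check the construct map first. If there is a 2A peptide or IRES before GFP, it is made as a separate protein and was never going to track the factor's degradation. If it is a direct fusion, the likely explanation is that the linker gets clipped, or that the factor is degraded and the tightly folded GFP is spared. Much less likely, the intact protein becomes inactive and hidden from both antibodies in a complex or aggregate.

An anti-GFP western is the quickest way to separate these. Dissect about 20 to 30 wing discs per lane at zero, two and four hours, straight into sample buffer so that cleavage doesn't happen in the tube, and include an untagged control. A band near 30 kDa with no fusion at any time suggests separate production or very efficient cleavage. A full-length band that fades while the small one persists or grows indicates a stable remnant. If the full-length band holds steady, masking becomes the leading explanation, and you should try antigen retrieval before claiming protein loss. Probe a parallel blot with one of your factor antibodies if either works on westerns.

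For the figure, show one antibody with nuclear intensity quantified per disc, alongside the target transcripts. Put the second antibody, the GFP channel and the blot in the supplement, and state plainly that GFP persists. That signal is also useful evidence that the cells are still there. If you need a live readout later, try a direct fusion with a different linker and no added NLS, and validate it against the staining.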